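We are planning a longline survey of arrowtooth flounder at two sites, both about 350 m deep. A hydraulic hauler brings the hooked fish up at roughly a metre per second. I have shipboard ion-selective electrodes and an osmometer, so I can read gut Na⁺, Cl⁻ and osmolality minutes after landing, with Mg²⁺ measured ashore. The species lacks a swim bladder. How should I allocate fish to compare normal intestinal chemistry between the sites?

Allocate most fish from each site to recovery tanks at bottom temperature, and measure only a comparison group on landing. Your hauler drags fish upward much as a rod does, probably forcing seawater into the gut despite the absent swim bladder. Anterior Na⁺, Cl⁻ and osmolality would rise and Mg²⁺ would fall before your electrodes touched the sample, imitating an absorption gradient.

Confirm that the flounder survive hauling, then hold them quietly in aerated seawater. Spread sampling from about nine days over several weeks and look for stable values, as the shortest adequate recovery is unknown. Stop feeding and handling at least four days beforehand.

In both groups, take blood, euthanise, note gut contents, and collect segments separately, removing solids before measurement. Resting gut osmolality should be close to that of plasma, whereas an anterior surplus near 100 mOsm/kg with high Na⁺ and low Mg²⁺ points to seawater entry.

Model site, group, segment and their interactions, with fish as a random effect. Base the site comparison on recovered animals, acknowledging that holding also removes the pressure of depth.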